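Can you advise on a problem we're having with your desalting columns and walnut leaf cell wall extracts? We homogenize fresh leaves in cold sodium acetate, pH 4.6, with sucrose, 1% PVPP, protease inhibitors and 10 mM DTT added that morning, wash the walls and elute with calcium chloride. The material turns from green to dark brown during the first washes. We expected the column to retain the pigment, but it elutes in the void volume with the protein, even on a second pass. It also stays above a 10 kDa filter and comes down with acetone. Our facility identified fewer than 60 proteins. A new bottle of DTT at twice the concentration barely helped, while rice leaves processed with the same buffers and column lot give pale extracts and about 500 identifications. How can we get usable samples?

Most likely, walnut phenolics are oxidizing to quinones and bonding covalently to your proteins. That would explain why the pigment follows protein through the column, filter and precipitation, while rice works well. Desalting cannot reverse this, so start with fresh leaves and have the reducing agent TCEP in the buffer before you homogenize. More DTT is unlikely to keep up, since very little is in its reactive thiolate form at pH 4.6, whereas TCEP stays active in acid.

1. Just before use, add 10 mM TCEP and 20 mM DTT to your acetate buffer. Readjust to pH 4.6, because TCEP hydrochloride is strongly acidic.
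2. Raise PVPP to about 5%, hydrated beforehand, and use at least 20 mL of buffer per gram of leaf.
3. Wash quickly and cold, keeping the antioxidants in the early washes. Elute with calcium chloride and desalt promptly.

TCEP may not be enough in walnut. An alternative is fresh 10 mM sodium metabisulfite and 20 mM ascorbate, with 1 mM tropolone to inhibit polyphenol oxidase. Recheck the pH and work in a hood, since acidic sulfite releases sulfur dioxide. To remove phenolics beforehand, freeze leaves immediately and grind in liquid nitrogen. Wash the powder with 10 to 20 volumes of acetone at -20°C, then with cold 80% acetone until the washes are nearly colorless.

Acetone can alter protein recovery and increase cytoplasmic contamination, so first compare 2 g portions using your current method and each new buffer with and without acetone. Choose the simplest treatment that gives a pale or light brown extract and sharp gel bands, and submit one sample before scaling up.

Noncovalent tannin binding may also contribute. To check, heat some old extract in SDS sample buffer and run a gel. Brown material remaining in the well or smearing with the protein supports covalent damage. If the color separates and sharp bands appear, tannin complexes are more likely, and gel cleanup may rescue those samples.

If new extracts remain dark or smear, try extraction into Tris-buffered phenol, followed by precipitation with five volumes of 0.1 M ammonium acetate in methanol. This removes much of the remaining noncovalently bound material. Estimate protein from a stained gel, because phenolics distort BCA and Bradford readings and you may have been submitting less than you thought.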